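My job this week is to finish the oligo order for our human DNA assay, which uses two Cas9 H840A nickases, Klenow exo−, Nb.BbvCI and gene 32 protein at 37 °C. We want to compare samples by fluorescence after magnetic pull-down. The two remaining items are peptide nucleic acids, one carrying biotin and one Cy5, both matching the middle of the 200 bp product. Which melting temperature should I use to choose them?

I should use the Tm of each complete target-binding sequence, as usual. The separate calculation in this assay belongs to the primers, whose 3′ overhangs past the Cas9 flaps must each exceed 50 °C for exponential amplification. My two items are detection probes. They bind the middle of the product along their full length and are never extended, so they have no overhang to assess. I'll choose two non-overlapping sites with a calculator meant for peptide nucleic acids, and use each probe at about 100 nM.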